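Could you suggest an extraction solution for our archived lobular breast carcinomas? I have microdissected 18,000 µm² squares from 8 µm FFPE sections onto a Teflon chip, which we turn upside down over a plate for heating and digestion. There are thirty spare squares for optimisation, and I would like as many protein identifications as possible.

The usual first choice is a couple of microlitres of 100 mM triethylammonium bicarbonate (TEAB) with 0.1% dodecyl maltoside (DDM). On your chip, use 13 µL of plain 25 mM TEAB instead. Suspended drops probably lose little protein to Teflon, leaving detergent little to rescue. Expect the most identifications at zero DDM and fewer as you add it, with no peak at a low dose. Experience varies between labs, so spend fifteen spares on 0%, 0.02% and 0.2% DDM, five apiece, and search each condition separately before choosing.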